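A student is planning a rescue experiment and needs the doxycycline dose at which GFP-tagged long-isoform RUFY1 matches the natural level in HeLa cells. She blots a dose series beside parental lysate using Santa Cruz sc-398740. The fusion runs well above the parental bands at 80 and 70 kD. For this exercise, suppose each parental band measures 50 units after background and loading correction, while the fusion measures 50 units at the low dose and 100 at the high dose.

A hasty target of 100 units would make her express twice the natural amount of the long isoform while calling it a match.

**1. Which dose should she choose, and why?**

She should choose the low dose. In HeLa, the 70 kD band seen with sc-398740 remains after RUFY1 knockdown, so it counts as non-specific despite running where the short isoform should. The proper comparison is fusion signal divided by parental 80 kD signal, here 50/50 = 1.

**2. What may she claim about the rescued cells?**

She may say that expression approximately matches endogenous long-isoform RUFY1, assuming both proteins transfer and bind antibody similarly. Any statement about total RUFY1 needs an antibody shown to detect both isoforms specifically.

**3. How can she confirm her reference band?**

She should run parental lysate next to a knockdown targeting all isoforms, expecting the upper band to fade and the lower to remain. This is worth doing because the assignment has little independent confirmation, and the lower band could conceal some genuine short isoform.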